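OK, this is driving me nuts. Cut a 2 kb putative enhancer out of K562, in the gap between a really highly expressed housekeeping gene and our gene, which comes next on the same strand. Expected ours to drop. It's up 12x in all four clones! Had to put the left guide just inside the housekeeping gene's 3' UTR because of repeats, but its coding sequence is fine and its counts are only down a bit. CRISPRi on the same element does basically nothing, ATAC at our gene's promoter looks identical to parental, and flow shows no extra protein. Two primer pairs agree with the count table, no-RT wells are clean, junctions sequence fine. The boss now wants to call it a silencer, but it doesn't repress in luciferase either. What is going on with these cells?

My bet is that you deleted the housekeeping gene's polyadenylation signal. Cutting inside its 3' UTR would remove the normal transcript end, letting polymerase run on into your gene. Even a little readthrough from such a strong gene could give you 12x, and those long or chimeric RNAs probably wouldn't make your protein. That also explains the unchanged promoter ATAC and the negative CRISPRi and luciferase. Both primer pairs would count this RNA just as the RNA-seq does.

The quickest check is to open your existing reads in IGV, split by strand. See whether the parental poly(A) site falls inside the deletion, then look in the clones for coverage across the remaining gap and for splice junctions joining the two genes. These often land on the downstream gene's exon 2, so an empty gap doesn't rule it out, and a flat exon 1 with elevated later exons is a good clue.

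Confirm by RT-PCR on random-primed cDNA from parental cells and clones, with forward primers in the housekeeping gene's last two exons and a reverse in your exon 2, then sequence the products. The penultimate exon matters because fusion splicing often skips the last one. If that's ambiguous, use 5' RACE or long reads to find where the RNA starts.

To test the element properly, make a smaller deletion that spares the poly(A) site and a couple of hundred bases downstream. If repeats prevent that, knock a strong poly(A) cassette, such as triple SV40, into the existing junction, which should largely remove the increase. Deleting only the poly(A) region should reproduce it.

I'd tell your boss that nothing yet supports a silencer. These clones can't exclude an enhancer either, since readthrough could mask a drop, although the CRISPRi and flow suggest the element does little in K562.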